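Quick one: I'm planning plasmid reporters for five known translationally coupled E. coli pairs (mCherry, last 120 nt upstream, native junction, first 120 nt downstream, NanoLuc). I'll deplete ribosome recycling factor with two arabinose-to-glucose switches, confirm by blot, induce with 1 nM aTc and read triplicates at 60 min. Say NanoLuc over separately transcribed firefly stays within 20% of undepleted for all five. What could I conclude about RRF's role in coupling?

I first ask whether the fusions would still be coupled, since independently initiating NanoLuc could ignore anything happening upstream. Coupling usually depends on stop–start spacing, the downstream ribosome-binding site and local RNA structure opened by arriving ribosomes. Keeping 120 native nucleotides on each side should preserve those features and holds both reporter sequences several ribosome footprints from the junction. One pair might rely on a more distant structure, but all five known pairs losing their coupling seems unlikely. An early stop in mCherry would demonstrate the dependence directly.

Then I consider what the additions do besides their intended jobs. Although aTc is a tetracycline derivative, 1 nM is far below the level that inhibits growth or translation. Switching to glucose changes cAMP and metabolism, and RRF loss slows protein synthesis generally, but a tet-controlled promoter is not directly catabolite regulated, and firefly should absorb much of the shared change. A separate transcript cannot correct for changes specific to the reporter message, yet these would have to cancel a real coupling effect almost exactly in five constructs. That is improbable, and mCherry offers an upstream check.

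Finally, NanoLuc is stable, so enzyme made before depletion could dilute a response. Inducing after depletion largely deals with this. Leak would have to supply much of the 60-minute signal to conceal a large effect, which an uninduced well would readily reveal.

I would conclude that downstream expression at these five junctions is largely insensitive to substantial RRF depletion. That argues against RRF being needed for their coupling, and against unrecycled ribosomes producing much extra productive reinitiation. The conclusion covers these pairs at the depletion achieved, leaving room for effects of around 20% or less and for different behavior at other junctions.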